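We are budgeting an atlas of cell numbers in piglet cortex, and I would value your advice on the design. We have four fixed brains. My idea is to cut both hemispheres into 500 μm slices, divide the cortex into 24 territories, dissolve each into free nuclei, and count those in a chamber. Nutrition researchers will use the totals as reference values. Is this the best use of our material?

Slice only one side of each brain. Otherwise you cannot tell how much disappears during processing. Mouse cortex can lose a quarter or slightly more, although no pieces seem missing and suspensions are never washed.

Remove the other cortex whole, with equivalent borders and white matter handling, and count it. For every piglet, calculate corrected territory = raw territory × intact total / sum of territories. Publish raw values and multipliers, noting that you assume symmetric sides and equal fractional losses.

Comparable mouse work at 200 μm can provisionally borrow 1.4 when uncalibrated. Bigger brains and thicker slices cannot.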